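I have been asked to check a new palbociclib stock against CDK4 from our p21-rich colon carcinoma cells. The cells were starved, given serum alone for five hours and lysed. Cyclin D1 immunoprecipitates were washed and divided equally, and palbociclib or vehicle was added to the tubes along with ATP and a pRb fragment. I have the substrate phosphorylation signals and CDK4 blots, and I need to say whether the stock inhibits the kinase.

Cyclin D1 pull-downs can hide inhibition when living cells receive palbociclib. Washing should remove the drug, and treatment apparently leaves active complexes free of p21, so the loss shows in p21 pull-downs instead. Here, though, the cells saw only serum. Every tube started with the same complexes, and the drug was present during the reaction, so the ordinary reading holds. I will subtract background, divide activity by recovered CDK4, and compare drug with vehicle. A lower value means that the stock inhibits the kinase, and I need no additional pull-down.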